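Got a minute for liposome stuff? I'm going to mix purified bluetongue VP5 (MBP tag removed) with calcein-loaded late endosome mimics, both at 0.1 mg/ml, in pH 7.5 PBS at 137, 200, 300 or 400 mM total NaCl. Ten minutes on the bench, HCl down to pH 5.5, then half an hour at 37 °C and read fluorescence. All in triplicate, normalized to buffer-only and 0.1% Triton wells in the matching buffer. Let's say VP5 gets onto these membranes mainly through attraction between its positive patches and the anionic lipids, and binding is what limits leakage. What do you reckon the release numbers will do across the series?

Let's start with what salt does to the attraction. Going from 137 to 400 mM NaCl shortens the screening length from roughly 0.8 to 0.5 nm and weakens the membrane's negative surface potential. Acidification activates VP5 and adds positive charge in every well, but those charges pull less strongly at high salt. We have roughly 2 µM protein against 130 µM lipid, and since binding limits leakage, less bound protein should mean less release.

Now, we are also changing osmolarity, adding roughly 500 mOsm outside at the top of the series. If the liposomes were balanced for ordinary PBS, they will lose water and deflate. Could that dump enough calcein to reverse our trend? It seems unlikely, because vesicles generally accommodate shrinkage by changing shape, and the retained dye just becomes more quenched. Our matching buffer-only and Triton wells account for baseline leakage and fluorescence changes, provided they get the same acid. Slack membranes may be somewhat harder to permeabilize, which would add to the decline, so we shouldn't treat its steepness as a pure measure of electrostatics.

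We should also look at the acid step, since phosphate buffers weakly at pH 5.5 and salt shifts its apparent pKa. If all four buffers start at 7.5, the same HCl dose should leave them within roughly 0.1 to 0.2 pH units. That could nudge the values but is unlikely to outweigh a near tripling of salt, and we can set the acid volume on spare buffer.

So we should see normalized release highest at 137 mM, lower at 200, lower again at 300 and lowest at 400 mM. The curve may flatten near the buffer-only baseline if binding is mostly gone by 300 mM. The exact percentages depend on how many charges make contact, so release needn't fall linearly or reach zero.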